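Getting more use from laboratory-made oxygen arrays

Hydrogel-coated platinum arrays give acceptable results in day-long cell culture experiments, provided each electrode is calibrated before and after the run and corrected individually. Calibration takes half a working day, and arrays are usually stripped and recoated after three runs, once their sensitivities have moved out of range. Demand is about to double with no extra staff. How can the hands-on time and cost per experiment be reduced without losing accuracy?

Start by calibrating arrays in parallel and automating the process, keeping individual corrections before and after each run. Put several arrays in one temperature-controlled bath, switch between nitrogen and air with timed valves, and let a script detect plateaus, calculate coefficients and flag failures. Hands-on work then shrinks to loading and unloading. If recording channels are scarce, add a multiplexer, allowing for settling after switching.

Once linearity is established, two points are enough, and moving arrays between two pre-equilibrated baths avoids waiting for gas exchange. If past records show stable zeros, measure those only periodically. The remaining point can come from cell-free medium equilibrated in the incubator, which is about 18.6% oxygen at 37 °C with 5% carbon dioxide. For consecutive runs, one closing calibration can open the next, provided no cleaning or sterilisation intervenes.

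Next, reconsider the recoating rule. Individual calibration already corrects for changed sensitivity, so keep arrays until their noise, linearity, response time or within-run drift becomes unacceptable. Rinse them promptly and store them wet. If sensitivity moves mostly early in life, precondition new coatings by soaking and polarising until stable.

Check which way sensitivity moves, too. Fouling lowers it, while frequent pulsing can raise it, at least under thick pHEMA. If yours are pulsed and gaining, run three on your usual schedule and three hourly for a day in air-saturated, protein-free buffer. If hourly is steadier, read as seldom as the biology allows, which may also postpone recoating.

Validate the shortcuts by reanalysing old runs with fewer calibration points, then following a few arrays through six runs against the full procedure, with an error limit set beforehand. Make more arrays only if turnaround still limits throughput.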